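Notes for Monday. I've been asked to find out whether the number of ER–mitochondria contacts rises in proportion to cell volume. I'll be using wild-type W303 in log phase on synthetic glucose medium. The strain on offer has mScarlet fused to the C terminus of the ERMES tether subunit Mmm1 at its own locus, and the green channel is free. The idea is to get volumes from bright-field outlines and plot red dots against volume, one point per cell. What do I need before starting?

I need each dot to be a contact, and this strain won't guarantee that. Roughly one W303 cell in four with a C-terminal Mmm1 tag has dots away from mitochondria, without detectable partner subunits. Those cells would sit too high on my plot, even if the mean looked sensible.

So the green channel goes to a mitochondrial matrix marker, exposed to show even the smallest mitochondria. I'll take whole-cell stacks of about 100 live cells in my medium, at 0.25 µm spacing. I must score them slice by slice, since flattening can put a dot over a mitochondrion it never touches. Dots at the edge count as associated, because ERMES is on the surface.

If essentially none are detached, the strain can stay. I expect some will be, and then I'll move to Mdm12-mScarlet, tagged C-terminally at its own locus, and repeat the inspection. It should give me a similar number of dots without an obvious growth cost. I'll order the Mdm12 tagging primers today.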